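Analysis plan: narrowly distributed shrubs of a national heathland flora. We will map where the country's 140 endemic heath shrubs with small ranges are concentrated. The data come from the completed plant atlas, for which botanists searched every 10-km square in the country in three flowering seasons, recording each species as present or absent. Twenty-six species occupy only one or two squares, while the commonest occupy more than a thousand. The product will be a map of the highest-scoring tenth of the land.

We will use ordinary rarity-weighted richness, with each species weighted by 1/A, where A is its occupied area.

That weight misleads when many ranges are merely buffers around one or two collecting localities. Such ranges are usually underestimated, so visited sites appear as hotspots, and a broad-scale map needs strong damping, starting from about 1/(A + 60,000 km²). In this atlas, however, every square was searched repeatedly and absences were recorded. A shrub mapped in two squares was looked for in all the others, so its large weight is deserved. Adding a large constant would erase real differences among the species we care about most.

We will calculate A as the number of occupied squares multiplied by 100 km². Because all the species are endemic, the atlas covers their entire ranges. We will then sum 1/A over the species present in each square, rank the squares and outline the top 10% of land area. Isolated high-scoring squares will be retained as real centers and listed with the shrubs responsible for their scores.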